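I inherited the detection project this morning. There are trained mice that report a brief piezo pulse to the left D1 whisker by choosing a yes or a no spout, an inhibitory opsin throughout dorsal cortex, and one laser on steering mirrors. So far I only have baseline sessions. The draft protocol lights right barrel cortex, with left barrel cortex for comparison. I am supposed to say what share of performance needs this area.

I should add trials that silence both sides at once, alongside right alone, left alone and no laser. Why? Losing one hemisphere may unbalance competing downstream circuits. Right silencing could then favour "no" and left silencing "yes", even with the piezo still. The draft would count both pushes as lost touch. Using laser-off as my reference removes only one.

Could I just fit the bias away? No, because unilateral fits can miss a small slope loss that bilateral silencing reveals.

With one beam, I'll alternate quickly between sites, blank during travel, and send the second spot off the brain on unilateral trials. That matches light per site, though I still need recordings to confirm suppression.

Each condition gets every amplitude, including zero. I'll fit logit P(yes) = b0 + b1 × amplitude and compare with laser-off. Other labs' findings are mixed, so I must see for myself whether b0 and false alarms move oppositely and cancel bilaterally. If so, the bilateral drop in b1 is my answer. I'd better budget enough mice for a small one.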